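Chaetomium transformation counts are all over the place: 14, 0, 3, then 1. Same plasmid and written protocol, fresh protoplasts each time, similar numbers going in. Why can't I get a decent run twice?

Most likely your protoplasts vary in quality, since equal counts don't mean equal viability or competence. With yields this low, small differences also decide whether you get anything. I'd check these in order:

1. Culture age and digestion may be drifting. Fix the spore inoculum, harvest young mycelium, use one enzyme lot and stop digestion before release plateaus.
2. PEG treatment may vary. Make it fresh, mix gently but completely, and time each tube.
3. Hot overlay agar may be killing cells, so hold it at about 45°C.

Next time, run triplicate tubes from two preparations, plating nonselective dilutions before and after PEG. Poor initial regeneration implicates the preparation or plating, a large drop implicates PEG, and disagreeing triplicates suggest handling. If survival is consistently good, try 5 to 10 µg of linearised DNA and pool several tubes.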